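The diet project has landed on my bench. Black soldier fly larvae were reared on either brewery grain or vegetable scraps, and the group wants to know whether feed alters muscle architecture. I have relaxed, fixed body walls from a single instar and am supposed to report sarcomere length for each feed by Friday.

Feed affects growth, and in Drosophila bigger larvae of one instar tend to have longer sarcomeres. Simple averages might therefore just reflect size. That evidence is mixed, so I'll first plot sarcomere length against fibre length for one identified muscle within each diet. Next I'll fix a fibre-length interval both diets occupy and compare per-larva averages inside it. The fruit fly's 400–500 µm won't necessarily transfer. I should also ask about shape and mobility, because Drosophila's Tubby marker shortens sarcomeres, whereas contracting less can lengthen them.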